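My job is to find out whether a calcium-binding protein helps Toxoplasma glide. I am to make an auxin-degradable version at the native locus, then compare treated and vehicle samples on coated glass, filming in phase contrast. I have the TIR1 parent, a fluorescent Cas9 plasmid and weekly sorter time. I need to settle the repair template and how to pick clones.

Whatever I put in that template will be on the protein in my control too. Additions meant for bookkeeping can get in the way of a molecule's partners, and may do so in only one setting. I remember that a FLAG tag can keep one ring-forming enzyme from modifying a peptide, possibly through charge, while another enzyme copes.

A fluorescent protein could be my FLAG. If it leaves too little activity for gliding, both samples will be sluggish, and I'll cross off a real contributor.

In Matrigel, fluorescent degrons can flatten the auxin effect despite successful depletion and a clear plaque phenotype, probably because they're large. Glass needs its own check. I don't need to see the protein live, so I'll use linker, minimal degron and HA. I'll sort on transient Cas9 fluorescence, clone, genotype, and blot for HA after three hours of auxin. Then I'll score the fraction moving beside the parent, with and without auxin, three times over. The untreated lines should agree.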